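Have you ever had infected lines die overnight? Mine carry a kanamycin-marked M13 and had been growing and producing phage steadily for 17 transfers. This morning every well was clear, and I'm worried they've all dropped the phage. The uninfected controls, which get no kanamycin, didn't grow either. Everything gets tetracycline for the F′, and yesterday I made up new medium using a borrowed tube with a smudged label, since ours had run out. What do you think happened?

My best bet is that the borrowed tube held the wrong antibiotic, or tetracycline at a much higher concentration than you assumed. Phage loss can't explain the uninfected controls failing without kanamycin, and it wouldn't strike every line on the same night. Something like chloramphenicol or ampicillin would stop both sets. Less likely is another mistake in that batch of medium, or a missed inoculation.

First, put the last plate that grew in the fridge and freeze samples in 15 to 20% glycerol today. Those cells should still carry the phage, so you've probably lost only a day or two. Keep the clear plate as well, and set aside the suspect tube and medium.

Make fresh tetracycline from powder or get a clearly labeled stock. A usual recipe is 10 mg/mL in 70% ethanol, stored dark at −20°C and used at 10 µg/mL, but match your previous working concentration. Restart from the last good plate in fresh medium, with kanamycin for the infected lines as usual. If you can't get tetracycline today, one transfer without it is unlikely to cost you much F′.

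Alongside that, inoculate healthy control cells into yesterday's kanamycin-free medium and into fresh broth containing the borrowed stock, trusted tetracycline or no antibiotic. If only the first two fail, it's the tube. If only yesterday's medium fails, it's that batch. If everything grows, suspect the transfer or the incubator.

If the previous plate is gone, spin down the contents of the clear wells, wash the cells and resuspend them in antibiotic-free broth, since they may only be inhibited. Return them to selection once they grow, and fall back on your latest frozen stocks if they don't. Record any such rescue as a possible bottleneck.

Growth in kanamycin will show that the recovered lines have kept the phage genome. To confirm production, check that filtered supernatant still confers kanamycin resistance on fresh F′ cells.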